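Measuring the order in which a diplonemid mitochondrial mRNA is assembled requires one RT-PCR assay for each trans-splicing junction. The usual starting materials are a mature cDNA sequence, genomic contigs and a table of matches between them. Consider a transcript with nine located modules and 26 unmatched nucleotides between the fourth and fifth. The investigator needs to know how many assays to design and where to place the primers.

First extend modules four and five into their genomic flanks without gaps, accepting genomic A opposite cDNA G and genomic C opposite cDNA T. Dense A-to-I and C-to-U editing often lies at module ends and stops ordinary aligners, so part of a known module can resemble a separate piece. Counting it separately would produce an assay for a nonexistent junction. If either flank, or both together, explains the 26 nucleotides, design eight assays around the corrected boundaries, keeping primers off edited sites. Otherwise, leave the stretch unassigned and search more widely.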